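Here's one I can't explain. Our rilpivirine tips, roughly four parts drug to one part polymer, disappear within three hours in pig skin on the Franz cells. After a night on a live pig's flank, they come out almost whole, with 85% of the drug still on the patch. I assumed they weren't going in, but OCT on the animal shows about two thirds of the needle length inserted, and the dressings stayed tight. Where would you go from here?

I'd leave them on longer. My best bet is that the tips aren't getting enough water overnight. Skin on a Franz cell becomes unusually hydrated, whereas living pig skin offers little free fluid and doesn't sweat under a dressing. At 80% hydrophobic rilpivirine, tips can take days to dissolve or detach, and until then they leave with the patch.

Remove patches from a live pig at 24, 48 and 72 hours, inspect the tips and assay patches, dressings and skin swabs. Choose the shortest tolerated wear at which tips are gone and residual drug levels off. Two days may do, but it depends on the formulation.

If tips persist or the wear is impractical, I'd try these in order:

- Use a fully occlusive backing if yours is breathable, to trap moisture.
- Put a fast-dissolving, drug-free PVP or PVP/sucrose layer behind the tips, so they detach and can disperse slowly in the skin. Keep the drug within roughly the distal half of the needle, so the junction sits below the surface.
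- Compare 2:1 and 1:1 drug to polymer, with some trehalose or a little poloxamer to help wetting. Judge by micrograms deposited, since a lower loading may deliver more.

Screen these in fresh, full-thickness flank skin, blotted dry over a barely damp support at 32°C, alongside your usual Franz setup. Assay residual drug at 3 hours and overnight, but settle wear time in the animal.

If extra time changes nothing, also repeat OCT after an hour or two of wear, because needles can back out under a tight dressing. That would call for longer needles or a more flexible baseplate. Before another PK study, confirm deposition on one pig and check that plasma levels persist after removal.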